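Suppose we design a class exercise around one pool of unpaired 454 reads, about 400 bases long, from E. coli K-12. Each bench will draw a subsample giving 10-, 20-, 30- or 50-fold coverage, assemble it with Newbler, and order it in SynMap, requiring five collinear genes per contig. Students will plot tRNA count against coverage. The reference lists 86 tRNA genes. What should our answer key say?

Notice that every bench gets the same short, unpaired reads, and only their number changes. The plot will stay near 46 genes throughout. Nearly all the rest belong at contig breaks, in tandem tRNA clusters and rRNA operons, and the likeliest reason is that no read reaches across those repeats. Contig number does respond to depth: it levels off by about 20-fold and is roughly double at 10-fold.

So have each bench run the same predictor, with the same settings, on the reference, all contigs and the ordered sequence. They should align the draft to the reference and follow each locus through. If the predictor misses a gene even in the reference, record a prediction difference. If a gene appears on an unplaced contig, ordering removed it, so keep that contig. If it appears on no contig, search the raw reads, where finding it points to an assembly loss.

In the key, put about 46, give or take a few, for the ordered sequence, and grade the coverage question on contig numbers.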